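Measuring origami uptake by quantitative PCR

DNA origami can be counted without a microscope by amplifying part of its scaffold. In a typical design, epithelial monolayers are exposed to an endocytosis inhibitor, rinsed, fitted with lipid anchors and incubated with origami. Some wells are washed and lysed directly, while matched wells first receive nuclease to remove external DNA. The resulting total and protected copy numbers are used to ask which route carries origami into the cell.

A fall in protected copies does not by itself demonstrate blocked entry. Cells exposed to an inhibitor beforehand may bind less origami, lipid anchors notwithstanding, leaving less available to internalise. Anticipate fewer copies in both compartments.

Confirm that digestion is complete on cells loaded at 4 °C, and inactivate the nuclease before lysis. Normalise to cell number, then estimate surface copies as total minus protected. Divide treated by vehicle values to obtain a surface ratio, S, and a protected ratio, I. Entry is probably impaired when I is much smaller than S. When they decline together, attachment could account for the change.

The quotient I/S is only a guide, because uptake need not track binding linearly. Prepare an origami dilution series in vehicle wells and ask whether inhibited wells contain fewer protected copies at equal surface copies. Use tolerated doses and matched buffers, and check the route with another anchor and with none.

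The binding effect is known from limited imaging work, so test it here by comparing cold binding after drug and vehicle.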